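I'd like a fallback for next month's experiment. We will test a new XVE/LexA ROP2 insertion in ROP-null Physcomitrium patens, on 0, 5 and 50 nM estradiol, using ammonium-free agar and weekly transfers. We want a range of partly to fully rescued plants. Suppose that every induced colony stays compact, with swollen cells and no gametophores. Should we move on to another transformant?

You would be judging an uncalibrated response through a small window. When both too little and too much activity impair growth, failure inside that window doesn't tell you on which side the useful range lies.

Your window is 5 to 50 nM, and XVE lines can fall on either side of it, for reasons that aren't understood. Some need 1 µM for maximal induction. Others complete their graded rescue below 1 nM, and a strongly expressing insertion can make enough ROP at 1 nM to depolarise cells and block gametophores. You could throw away a usable line for being either overdosed or underdosed.

Before replacing it, measure transgene transcripts in the compact colonies and divide by the summed wild-type abundance of all the ROPs. A large excess points to overinduction. Don't insist on matching that total, though, since nearly normal growth is possible with expression levelling off at about half.

Then plate 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, and 1 µM, with wild type alongside. The close spacing matters because twofold changes can separate developmental states. Find those states by cell shape and caulonema frequency at five days, as transcripts at the bottom of the series may be too scarce to compare. Don't declare failure until you have seen the 1 µM plate, and if it adds expression or rescue, fill in the range between 1 nM and 1 µM.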